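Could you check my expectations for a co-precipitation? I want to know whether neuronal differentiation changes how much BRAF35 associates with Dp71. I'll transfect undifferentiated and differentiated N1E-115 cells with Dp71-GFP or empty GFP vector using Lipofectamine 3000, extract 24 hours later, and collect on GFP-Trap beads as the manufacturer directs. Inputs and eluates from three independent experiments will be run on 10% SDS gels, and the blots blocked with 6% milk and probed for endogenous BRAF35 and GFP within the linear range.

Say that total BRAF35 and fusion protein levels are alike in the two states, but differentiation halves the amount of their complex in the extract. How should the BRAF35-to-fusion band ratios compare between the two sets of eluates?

The complex starts in the extract at a stipulated ratio of two to one, with equal amounts of fusion protein. GFP-Trap captures the tag whether or not BRAF35 is attached, so incomplete capture leaves behind bound and free fusion alike and cancels in the ratio.

Some complex will dissociate during washing. With identical handling, both samples should lose a similar fraction, and nothing given suggests different wash stability.

BRAF35 could also reach the eluate by sticking to GFP or the beads. Background equal to the undifferentiated specific signal would shift the comparison from 0.5 to 0.75, but a more plausible rough figure of 10% shifts it only to 0.55. The GFP-only eluates measure this directly for each state.

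Boiling in SDS then releases both proteins. BRAF35, near 36 kDa, and the fusion, near 100 kDa, separate well on a 10% gel, and the nanobody contributes no conventional antibody chains. Differences in transfer and antibody response between the two proteins cancel across samples blotted together in the linear range.

The BRAF35-to-fusion ratio in differentiated eluates should therefore be about half that in undifferentiated eluates, with similar fusion bands and little BRAF35 in the GFP controls.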